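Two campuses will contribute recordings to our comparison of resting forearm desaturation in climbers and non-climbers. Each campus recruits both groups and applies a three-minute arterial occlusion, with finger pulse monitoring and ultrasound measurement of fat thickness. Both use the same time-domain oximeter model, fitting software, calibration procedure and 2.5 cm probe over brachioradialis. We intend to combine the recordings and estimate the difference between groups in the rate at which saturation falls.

Tissue saturation values are produced by fitting an optical model to light returning from skin, fat and muscle. Their rate of change consequently depends on the probe and algorithm. Had one campus used a clinical continuous-wave monitor, equipment alone might have created a twofold or larger difference in slopes, even with similar resting values. Pooling would then have required paired recordings and an examination of agreement across the saturation range.

Here the model, software, calibration, geometry and muscle are shared, so that source of disagreement is absent. We will pool the slopes directly, without a conversion factor or a separate device comparison.

For every recording with confirmed loss of the finger pulse, we will fit a straight line to the first minute of occlusion and express the fall in percentage points per minute. We will regress this rate on climbing status, fat thickness and campus, with campus included as routine adjustment for recruitment and operator differences. The climbing coefficient and its 95% confidence interval will be the primary result. We will report the instrument configuration alongside it so that readers know where the values apply.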